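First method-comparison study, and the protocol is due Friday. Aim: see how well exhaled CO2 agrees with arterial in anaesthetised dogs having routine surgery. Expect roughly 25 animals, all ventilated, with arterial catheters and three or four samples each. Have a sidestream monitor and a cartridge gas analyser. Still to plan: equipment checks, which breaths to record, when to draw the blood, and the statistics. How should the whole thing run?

Run it as a prospective study of paired readings at steady state, with Bland-Altman agreement as the main analysis. Define acceptable agreement beforehand, for example 95% of differences within 5 mm Hg of the bias, plus a limit on the bias itself. Expect end-tidal to read about 2 to 6 mm Hg below arterial.

Each study day, warm up the monitor, check it against certified gas of about 5% CO2, and run the blood analyser's quality control. Leak-test the circuit and cuff, and confirm that inspired CO2 is near zero. Use the same type of sampling line throughout, attached at the endotracheal tube, with a low dead space adapter for small dogs. Synchronise the clocks.

Take the first sample at least 15 minutes after starting ventilation, then sample every 20 to 30 minutes. Require ten minutes without changes in settings or position, and end-tidal steady within 2 mm Hg. Postpone after sighs, breath-holds, disconnections or spontaneous efforts, because the following breaths are unrepresentative.

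Discard at least three times the catheter and extension volume, then draw about 1 mL into a balanced heparin syringe over several breaths. Have a second person average end-tidal over about five consecutive breaths with clear plateaus during the draw. Filming the screen makes this easy to audit. Expel bubbles and analyse within five minutes. Record temperature, blood pressure, weight, position and ventilator settings, and state whether PaCO2 is temperature corrected. I would use corrected values and keep both, since these dogs often cool.

Plot arterial minus end-tidal against their mean, and report bias and 95% limits of agreement with confidence intervals. Use the repeated-measures method or a mixed model with dog as a random effect, because samples from one dog are not independent. Check whether the difference grows with CO2, and do not rely on correlation. Twenty-five dogs will estimate bias reasonably well, but the limits less precisely. Include ethics approval, owner consent and exclusion rules, and rehearse on two dogs first.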